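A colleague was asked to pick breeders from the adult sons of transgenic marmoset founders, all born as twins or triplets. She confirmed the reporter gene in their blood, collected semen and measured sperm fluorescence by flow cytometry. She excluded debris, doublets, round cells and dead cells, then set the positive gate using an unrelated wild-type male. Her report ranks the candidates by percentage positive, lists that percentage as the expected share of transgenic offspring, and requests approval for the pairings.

The gating is careful, but the pairings should wait because the report has not established that any candidate is a carrier.

Marmoset littermates trade blood stem cells in the womb, so a positive blood sample may reflect a sibling's genotype. Untreated skin has the same weakness. Sperm fluorescence does not provide independent confirmation, since a non-carrier with a transgenic littermate can score well above background after all these exclusions. That observation rests on very little evidence and its frequency is unknown, so each male needs a direct DNA check.

The ranking also fails among true carriers. Their spermatids share protein, and the whole sperm peak tends to move together. The portion beyond the gate does not count gene-bearing sperm.

I recommend the following revision:

1. Mark every male with a transgenic or untested littermate as unconfirmed.
2. Establish skin fibroblast cultures, put them through a freeze and thaw, and grow them for at least five more days to deplete blood-derived cells. Then amplify the transgene and a host gene.
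3. Include females born with brothers. Their treated cultures should be negative for the Y-linked gene SRY.
4. Test each male's sperm DNA by PCR beside known positives and negatives. Approve males positive in both sperm and fibroblasts. Expect no transmission from those negative in both, however bright their sperm. Resolve faint or mismatched results using purified sperm, as immune cells in semen can contribute DNA.
5. For approved males, replace the listed yield with 1 − 0.5^n for n inherited, unlinked, hemizygous insertions. Any mosaic founder added to the list needs test breeding instead.
6. Compare that prediction with offspring genotypes obtained through the same culture procedure.
7. Measure expression in the target tissue separately, since carriers may silence the reporter.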